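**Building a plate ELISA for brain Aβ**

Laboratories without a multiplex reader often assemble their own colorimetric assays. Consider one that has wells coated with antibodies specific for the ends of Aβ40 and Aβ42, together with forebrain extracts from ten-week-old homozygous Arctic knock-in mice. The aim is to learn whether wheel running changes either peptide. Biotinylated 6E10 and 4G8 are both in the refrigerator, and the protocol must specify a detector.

The Arctic substitution, at residue 22, lies within the binding site of 4G8 and outside that of 6E10. This justifies testing both detectors, but it does not identify the better one. An antibody with an altered site may still give lower background or recognize truncated peptides that its rival misses. Sparse evidence favors 4G8 for similar tissue on MSD plates, and an ELISA must be ranked afresh.

Prepare a twofold series of pooled forebrain extract, beginning with neat soluble fraction or a 1:20 dilution of 5 M guanidine extract. Standards for the latter need 250 mM guanidine, adjusted as the samples are diluted. Develop duplicate series with each detector, including blanks and spiked wells. Separately for the Aβ40 and Aβ42 plates, select the antibody that permits the greatest dilution while retaining quantifiable signal, linearity and recovery.

Express the effect of running as the exercised mean divided by the sedentary mean. Constant under-detection should cancel because all the mice make the same peptide. Absolute amounts remain provisional until calibrated against Arctic standards.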